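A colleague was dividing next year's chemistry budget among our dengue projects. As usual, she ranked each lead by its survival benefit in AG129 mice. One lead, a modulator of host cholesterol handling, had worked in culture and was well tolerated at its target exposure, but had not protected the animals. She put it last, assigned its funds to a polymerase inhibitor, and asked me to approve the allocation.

That last place is not yet justified. AG129 mice lack type I and II interferon receptors, and a host-directed drug may need that signaling even when its target seems unrelated. Before moving the money, test nontoxic concentrations against vehicle in infected AG129 and wild-type bone marrow macrophages, checking that both support replication. Compare log10(vehicle titer / treated titer) between genotypes. If only wild-type cells respond, mark the lead as unresolved and leave it unranked. If both respond, her ranking gains credibility. Precedent is slim, so let this assay guide the allocation.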